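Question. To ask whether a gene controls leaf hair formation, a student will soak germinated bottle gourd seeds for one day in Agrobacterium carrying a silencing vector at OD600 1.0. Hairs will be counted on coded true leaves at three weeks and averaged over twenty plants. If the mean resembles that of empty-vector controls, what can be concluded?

Model answer. Observer bias is an obvious concern, but the leaves are coded.

The weakness is treating a large dose as proof of a large effect, when responses can peak and then decline. A great excess of lysine hydrochloride slows its colour-forming reaction with glutaraldehyde, probably through the salt it brings.

Here excess bacteria would leave perhaps three quarters of the plants unsilenced, for reasons not established. Their normal leaves would pull the mean towards the control, so the gene could be wrongly dismissed.

Little can therefore be concluded. Prolonged soaking of bottle gourd seeds silences best near OD600 0.4, well below the density used for leaves. The student should repeat the plain one-day soak at 0.4, without vacuum or surfactant, and match the empty-vector density. An unchanged hair count becomes informative only once RT-qPCR confirms knockdown in the developing leaves.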